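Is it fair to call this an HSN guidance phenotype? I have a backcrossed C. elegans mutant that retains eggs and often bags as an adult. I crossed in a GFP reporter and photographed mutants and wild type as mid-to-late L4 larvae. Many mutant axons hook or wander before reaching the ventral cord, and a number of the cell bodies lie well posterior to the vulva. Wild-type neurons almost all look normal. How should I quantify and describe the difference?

Score it as a developmental guidance defect, and report the cell migration defect alongside it.

Crooked HSN axons need a different interpretation when they grow out normally and become misshapen later. That happens in APOE4-expressing worms, where somas sit in the right place, nearly all axons look normal at L4, and kinks and hooks accumulate by adult day 3. Your pictures were taken at L4, so the defects precede adulthood and any possible distortion by internal larvae. The posterior somas also point to development, because HSNs migrate forward from the tail in the embryo.

The standard workflow will do.

1. Grow both strains at the same temperature and match their stages by vulval morphology, so that slow growth is not mistaken for failed outgrowth.

2. Code the images and use a consistent sampling rule, such as scoring the HSN nearer the objective in each animal.

3. Establish the normal range from wild type. Some axons run directly ventrally, while others run anteriorly before turning ventrally. Accept both.

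4. Record whether each axon reaches the ventral cord, wanders laterally, heads posteriorly or stops short. Divide the number with any defect by the number scored.

5. Measure each soma's distance from the vulva and the cord. Tabulate axon errors separately for displaced and correctly placed cells, since an unusual starting point can alter the route.

6. Compare defect frequencies with a chi-squared test, or Fisher's exact test if expected counts are small, and give confidence intervals.

7. Confirm that your gene is responsible with a second allele or a rescuing transgene.

You can describe the mutant as defective in HSN migration and axon guidance. Report adult egg retention as an associated phenotype, since these images alone cannot show that the misrouting causes it.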